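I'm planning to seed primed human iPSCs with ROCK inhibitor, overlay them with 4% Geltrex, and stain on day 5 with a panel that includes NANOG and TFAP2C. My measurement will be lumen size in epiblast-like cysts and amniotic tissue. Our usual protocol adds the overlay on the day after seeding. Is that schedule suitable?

Yes, it is. Waiting a day becomes a concern when you want primordial germ cell-like cells, which appear by day 3 after a two-hour overlay but are generally missing from next-day cultures on day 5. You are measuring epiblast-like cysts and amniotic tissue, and those are just what the next-day schedule produces, so you have no need for an early comparison group. Seed as usual, change to 4% Geltrex medium without ROCK inhibitor at 24 hours, refresh it daily, and measure your lumens on day 5.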